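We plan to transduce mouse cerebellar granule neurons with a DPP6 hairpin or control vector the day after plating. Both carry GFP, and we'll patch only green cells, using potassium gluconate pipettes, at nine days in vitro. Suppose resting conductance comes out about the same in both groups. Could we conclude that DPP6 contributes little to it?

**Best answer:** Most people would worry about untransduced cells diluting the effect, but patching only green ones deals with that.

I'd question giving a changing system just one chance to respond. A response that is still on its way reads the same as one that will never come, so a delay gets written up as an inability. In certain mutant mice, for example, the signal for embryo implantation fails on the customary day but works a day later, because the uterus becomes receptive late.

Your neurons may be similarly unready, and day 9 is your customary day. The measured difference will be too small, and you could dismiss a protein that matters.

So no, you couldn't. These cells are still changing electrically at 8–10 days. They stabilise at about two weeks, when DPP6 knockdown alters conductance much more. Maturation is probably responsible, although the evidence is one laboratory's observation and longer hairpin exposure could contribute. Same-day controls correct for drift, but cannot reveal an effect that hasn't developed.

Feed the cultures so that they stay healthy through days 14–18 from plating. Check that control cells fire strongly and repetitively, and that their resting potential and input resistance have stopped trending. Then interleave both groups within that window.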